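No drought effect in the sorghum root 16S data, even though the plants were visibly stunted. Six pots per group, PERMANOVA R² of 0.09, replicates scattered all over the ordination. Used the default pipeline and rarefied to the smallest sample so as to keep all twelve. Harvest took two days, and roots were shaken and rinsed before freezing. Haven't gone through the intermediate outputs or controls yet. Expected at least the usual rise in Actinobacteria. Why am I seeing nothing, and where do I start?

My first suspect is the rarefaction. One poor library drags all twelve down to its depth, and root libraries can be mostly plant DNA, leaving very few bacterial reads to compare. Start with the read counts, then work down this list.

1. Check the depth you rarefied to and the reads surviving each step. If the smallest sample has only hundreds or a couple of thousand, drop it and rerun, ideally at 10,000 or more. Heavy losses at merging usually mean the reads were truncated too short to overlap, while heavy chimera losses suggest untrimmed primers.
2. Look for chloroplast and mitochondrial reads, which default pipelines often keep. Remove them before rarefying. If little remains, reamplify the existing DNA with PNA clamps, or use 799F and 1193R and gel purify the bacterial band. Success varies between plants, so sequence a pilot before redoing all twelve. If host reads stay high, add blocking oligos with 3′ C3 spacers to the first PCR to suppress whichever sorghum organelles remain, then recheck the bacterial share and look for lost taxa.
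3. Colour the ordination by harvest day and extraction batch. If either separates samples, put it before treatment in the PERMANOVA. If each treatment was harvested on its own day, the effects can't be separated. Uneven rinsing also adds scatter, and shows up as unusually diverse samples rich in soil groups such as Acidobacteria.
4. Inspect the controls and sample sheet. Weak samples resembling the blanks suggest contamination, and one swapped pair can erase an effect with six pots per group. Only relabel if your records support it.

Then plot Actinobacteria and Streptomyces per pot as a share of bacterial reads, bearing in mind that your database may call the phylum Actinobacteriota or Actinomycetota. This can reveal a shift the ordination misses. Your R² is what chance alone gives for two groups and twelve samples, so rerun with Bray-Curtis after cleaning, and test dispersion too.

If clean, deep data still show nothing, check the soil moisture records and whether the pots were watered before harvest, since the enrichment fades after rewetting while stunting remains. For a repeat, use eight to ten pots per group, harvest while dry in balanced blocks, and standardise the washing.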